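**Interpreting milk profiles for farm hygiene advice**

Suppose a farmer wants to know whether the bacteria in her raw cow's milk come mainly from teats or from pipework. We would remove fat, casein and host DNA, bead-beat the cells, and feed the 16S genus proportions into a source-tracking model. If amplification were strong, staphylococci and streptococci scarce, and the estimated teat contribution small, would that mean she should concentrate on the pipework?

Re-extract with enzymes, heat and shorter beating before advising her.

1. Use lysozyme plus mutanolysin, then proteinase K, for 30 minutes each, followed by heat, beads and column. Beating alone gives smaller shares of both genera and lower diversity, even when amplification is strong.
2. Check her milk with and without enzymes, because laboratories' findings differ.
3. Try gentle and hard beating on a whole-cell mock containing both genera, Gram-negatives and Corynebacterium, because force doesn't guarantee accuracy.
4. Model the sources using the extraction that best matches the mock's known proportions.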